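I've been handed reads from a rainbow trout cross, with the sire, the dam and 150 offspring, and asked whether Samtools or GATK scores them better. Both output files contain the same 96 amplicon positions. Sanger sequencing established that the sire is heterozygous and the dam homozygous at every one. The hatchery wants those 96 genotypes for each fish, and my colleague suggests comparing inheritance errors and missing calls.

Would that overlook anything? It would if we were discovering SNPs, because excess heterozygous calls create false variants at monomorphic sites, outside any comparison of segregating markers. But all 96 positions have a verified heterozygous parent, so these files contain no monomorphic sites to worry about.

I'll do as my colleague suggests. For each caller, I'll vary the genotype quality cutoff, count impossible homozygotes, and check for roughly 1:1 segregation. Then I'll take whichever makes fewer errors with the same number of calls retained.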